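In healthy adults choosing among four options with drifting rewards, the estimated effect of tyrosine on directed exploration (favouring less-known options) depends on how the model handles choice repetition. With the usual bonus for repeating only the previous choice, the estimate is near zero. With a decaying trace of all past choices, which fits clearly better, it becomes a borderline decrease. The usual model therefore misses longer-range repetition and gives a model-dependent null result. Both models show a similar rise in choice consistency.

Unmodelled repetition may hide a real decrease in exploration. Alternatively, the estimated treatment shifts in exploration and repetition may trade off, since both terms track recent choices. Both models recover known parameters from single-condition simulations, but recovery of shifts isn't established.

Use the trace to improve fit:

1. Learn each option's expected reward μ with a Kalman filter, a running estimate that tracks its own uncertainty.

2. Start each session's trace H at zero. After each choice, update every option: H ← H + α(chosen − H), where chosen is 1 or 0. Estimate α between 0 and 1. Setting α = 1 gives the usual model.

3. Let the exploration bonus U count the distinct alternatives sampled since that option was last chosen (0–3). With a Kalman learner in this task, the count fits at least as well as Kalman uncertainty. With fixed-rate Q-learning it can fit very poorly, so compare bonuses there. With two options it merely identifies the previous choice, so use another measure.

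4. Set choice probabilities proportional to exp[β(μ + φU + ρH)], where β is consistency, φ is directed exploration and ρ is repetition strength.

One workable way to estimate treatment effects is a hierarchical fit with shifts on β, φ, ρ and α.

For other drugs, patient groups, species, learning rules or option counts, check whether the estimate moves in either direction. The usual approach is fine for directly measured outcomes, such as switch rate or response time, or when every trial offers new options in random positions.

To check, fit the model once with each repetition term, changing nothing else. Compare leave-one-out predictive fit, α and the φ shift. If fit ties and α is near 1 in both conditions, keep the simpler model. If the trace wins and the shift holds, use the trace and report the agreement.

If the shift moves, fit both models to data simulated with known shifts in φ, ρ and α, alone and together. Use the trace estimate if that model separates them and fits your real data better. Otherwise, report both estimates and call the effect model-dependent.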